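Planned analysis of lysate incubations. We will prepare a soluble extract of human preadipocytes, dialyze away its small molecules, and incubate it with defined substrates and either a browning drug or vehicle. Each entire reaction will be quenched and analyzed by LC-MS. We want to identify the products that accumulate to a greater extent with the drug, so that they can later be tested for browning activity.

We will rank products by their increase over vehicle, with false discovery rate control. That ranking is unsafe in intact preadipocyte cultures, where a metabolite can fall inside the cells, rise faintly in the medium, and still cause browning when added. Our reactions contain no cells and are extracted whole, so neither secretion nor leakage can move a product out of the sampled material. Greater accumulation therefore appears directly as a larger signal. We will identify the significantly increased products and send the highest ranked for browning assays.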